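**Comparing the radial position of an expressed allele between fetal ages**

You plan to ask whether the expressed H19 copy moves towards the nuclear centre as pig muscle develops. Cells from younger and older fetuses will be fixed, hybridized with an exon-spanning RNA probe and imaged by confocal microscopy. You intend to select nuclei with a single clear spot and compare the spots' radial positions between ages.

**Problem.** In fetal pig muscle, expect about three quarters of single H19 spots to lie away from both H19 loci, some by more than 2 µm. A shift in these spots does not show that the gene has moved.

**Cause.** The leading explanation is that the RNA builds up somewhere else after leaving the gene, with off-target signal and movement during processing as less likely candidates.

**Check.** Test the tag at each age by sequential RNA–DNA FISH. The following is one suitable procedure.

1. Prepare slides for H19 and for a reference that stays at its locus in this tissue, such as DLK1. Treat a control slide with 200 µg/ml RNase for 1 h at 37 °C before hybridization.
2. Hybridize a biotinylated probe to the RNA in permeabilized, undenatured cells with their three-dimensional structure preserved.
3. Stabilize the signal by developing it with streptavidin–peroxidase and tyramide.
4. Permeabilize again in cytoskeleton buffer containing 0.25% Triton X-100 for no longer than 3 min.
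5. Add a DNA probe for the matching locus in another colour, denature at 75 °C for 8 min, and hybridize overnight at 37 °C.
6. Collect stacks of 50–100 nuclei. Measure in three dimensions from each RNA spot's centre to the nearest allele's centre. A workable limit for adjoining is 1 µm, just over three z-steps of 0.284 µm.
7. Accept the tag only if RNase abolishes its spots and they adjoin an allele about as often as the reference spots do.

**Action.** If many spots are distant, drop that probe as a tag. Do not assign them to the nearest allele, which need not have produced them. Try an intron-only probe or a closely linked transcript, and repeat the check. Once a tag passes, use it to pick the active allele and take radial position from the DNA signal. Until one does, compare only RNA positions between ages.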